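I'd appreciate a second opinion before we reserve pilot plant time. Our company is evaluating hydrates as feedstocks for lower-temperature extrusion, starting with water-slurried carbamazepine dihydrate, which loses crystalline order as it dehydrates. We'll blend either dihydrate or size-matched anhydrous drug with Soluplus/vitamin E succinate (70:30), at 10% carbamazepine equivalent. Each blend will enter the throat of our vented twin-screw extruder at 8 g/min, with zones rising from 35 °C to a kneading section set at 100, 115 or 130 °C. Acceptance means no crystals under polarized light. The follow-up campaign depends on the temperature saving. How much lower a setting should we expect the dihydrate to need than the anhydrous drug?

The saving depends on the drug still being disordered when the polymer is ready to dissolve it, so I need to follow the dihydrate down the barrel. It can lose water well below 100 °C, which means much of the dehydration will probably happen in the conveying zones, before intensive mixing.

Would that disorder survive until the kneaders? Amorphous carbamazepine has a glass transition near 50 °C and crystallizes readily, and here it would be warm and surrounded by its own released moisture. Vitamin E succinate melts in the mid seventies and helps soften Soluplus, but polymer touching a particle's surface cannot protect its interior. I would expect anhydrous crystals to form again, leaving both feeds with much the same dissolution job.

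The water might help by plasticizing the blend, but it amounts to only about 1.5% by weight, and you are venting it. Its release and evaporation also absorb heat, so equal barrel settings need not give equal material temperatures. Any water that stays lowers viscosity and therefore shear heating. Dehydration could leave porous, faster dissolving particles despite your size matching, though I wouldn't count on that being worth a whole 15 °C step. The modest drug loading helps both feeds equally.

I would therefore budget for a saving of 0 °C, with a real possibility that the dihydrate needs a higher setting. I'm fairly confident that there is no dependable advantage, and less sure about an actual penalty. Before reserving the plant, heat the dihydrate blend on a polarized hot stage at a rate approximating the barrel ramp, alongside the anhydrous blend. Unless it loses birefringence distinctly earlier and stays clear, don't commit the follow-up campaign.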